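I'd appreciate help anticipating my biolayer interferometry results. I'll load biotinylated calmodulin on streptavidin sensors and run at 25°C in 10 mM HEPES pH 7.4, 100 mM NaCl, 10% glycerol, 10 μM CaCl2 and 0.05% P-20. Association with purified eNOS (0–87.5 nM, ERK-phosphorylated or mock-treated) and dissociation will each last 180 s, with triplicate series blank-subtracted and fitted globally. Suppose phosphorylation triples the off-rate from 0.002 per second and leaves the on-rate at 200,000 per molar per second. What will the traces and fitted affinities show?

The 180 s dissociation window is the first thing to check, because an off-rate needs appreciable decay to be fitted well. Mock-treated eNOS will have a half-life of about 350 s and lose 30% of its signal, while phosphorylated eNOS will have a half-life of about 115 s and lose 66%. Both are ample.

Could eNOS sticking to the sensor distort this? A buffer blank wouldn't remove that signal, but it would have to be a sizeable fraction of the specific response. That is unlikely with purified protein below 90 nM on a streptavidin surface in 100 mM salt and 0.05% P-20.

Association will look fairly similar for the two forms. At 87.5 nM, the observed rates will be 0.0195 per second for mock-treated and 0.0235 for phosphorylated eNOS, reaching about 87% and 73% of saturation by 180 s. Lower concentrations will rise more slowly and stop short of a plateau. Global fitting should return matching on-rates and dissociation constants near 10 nM and 30 nM, a threefold weakening with phosphorylation.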